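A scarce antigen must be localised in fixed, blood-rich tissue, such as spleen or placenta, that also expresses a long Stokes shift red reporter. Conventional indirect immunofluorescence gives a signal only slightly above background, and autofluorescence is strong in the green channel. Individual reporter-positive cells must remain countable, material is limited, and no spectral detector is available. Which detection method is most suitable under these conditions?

I would use enzyme-free amplification, such as hybridisation chain reaction (HCR) immunofluorescence, with a far-red dye. It boosts signal away from green autofluorescence and avoids the peroxide block that tyramide needs in bloody tissue. Even a mild block, 0.3% for 15 minutes, can dim or abolish the fluorescence of long Stokes shift red proteins, so weakly expressing cells would be the first to go uncounted.

1. Apply the primary overnight, then an initiator-labelled secondary and Alexa Fluor 647 hairpins, typically 60 nM each.
2. Image sequentially, using blue excitation and roughly 580 to 630 nm emission for the reporter.
3. Pilot on one slide with a no-primary section, comparing reporter counts before and after staining. Count only nucleated cells to exclude autofluorescent erythrocytes.

If sensitivity is still inadequate, use far-red tyramide, but image the reporter before the peroxide block and register the images, or detect it with a validated antibody from a different host species.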